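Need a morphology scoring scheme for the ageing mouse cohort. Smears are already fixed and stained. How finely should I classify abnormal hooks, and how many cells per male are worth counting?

Keep it coarse: score hooks as normal, short or blunt, misshapen, or absent, and count 200 sperm per male. Finer classes are hard to reproduce and too sparse to analyse. Record amorphous heads, detached heads and tail defects separately.

At 10% abnormal, 200 cells gives about ±4 percentage points (95% confidence), so extra males usually help more than extra cells. Go to 500 if defects are rare.

Code the slides, mix the ages and scan systematically at 1000× under oil. Skip overlapping or edge-on heads, which can look hookless. Make a reference photo sheet first, including young males of the same strain, and rescore a tenth of the slides to check consistency.

Use the proportion abnormal per male as your main outcome, analysed by beta-binomial regression.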